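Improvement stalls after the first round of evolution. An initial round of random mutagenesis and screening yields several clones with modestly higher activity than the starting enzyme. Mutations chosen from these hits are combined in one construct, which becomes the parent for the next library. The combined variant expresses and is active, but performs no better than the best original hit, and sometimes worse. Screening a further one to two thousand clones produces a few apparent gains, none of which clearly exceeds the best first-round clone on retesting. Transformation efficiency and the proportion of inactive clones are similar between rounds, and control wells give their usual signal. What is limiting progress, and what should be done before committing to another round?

The likeliest limit is the combined parent. Mutations that help separately can cancel when combined, and those taken from random hits often include neutral or harmful passengers. If the combination is worse than your best hit, the second library spends its gains recovering lost ground. Make each mutation singly, revert each from the combined construct, and compare them with the original enzyme and best hit. With five or fewer mutations, you can simply test all combinations, 32 at most.

If you chose mutations because they recurred, also sequence about four unselected first-round clones. A template variant too rare to show in a Sanger read can come to dominate an error-prone PCR library, so even a mutation in every hit may be neutral. Treat changes found in both groups as probable background, and revisit those that differ between hits.

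The next possibility is that accumulated mutations have cost stability, so better catalysis is offset by less folded enzyme. The unchanged inactive fraction argues against severe destabilization, but a lower yield is still plausible. Compare soluble expression, purified specific activity, and melting temperature or activity remaining after ten minutes of heating. Higher specific activity with less soluble protein calls for dropping the costly mutation, adding a stabilizing consensus substitution, or expressing at 18 to 25 °C.

The screen may also be unable to resolve further gains, even with normal controls. Run a full plate of independent cultures of the best hit, plus a lysate dilution series. A coefficient of variation above about 15% will bury modest improvements among false positives, while a signal that does not double with twice the enzyme reveals a ceiling. Dilute, measure initial rates below about 10% conversion, and normalize to cell density. Do this check first, because it takes only a couple of days and the other comparisons depend on it.

Then restart from the best verified variant, favoring the more stable one in a tie. Alternatively, shuffle all confirmed hits with some wild-type gene and let the screen find compatible combinations. Include four to six parent wells per plate and retest the top 1 to 2% in triplicate. If a sound parent and assay still yield nothing, saturate the positions already confirmed to matter and nearby active-site residues, since error-prone PCR reaches only about six of the nineteen substitutions at each position.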